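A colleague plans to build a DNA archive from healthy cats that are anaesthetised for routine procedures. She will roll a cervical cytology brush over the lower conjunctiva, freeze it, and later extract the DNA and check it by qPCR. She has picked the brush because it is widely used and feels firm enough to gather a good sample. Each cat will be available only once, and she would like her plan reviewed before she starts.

The collection device is the one thing I would change, because it could cost her most of the DNA she might have archived. Firmness is a poor guide to yield. From the normal conjunctiva of anaesthetised cats, a cervical brush recovers on average only about a fifth or a sixth of the amplifiable host DNA obtained with Copan's small, soft FLOQSwab. The gap narrows or disappears in some individuals, but with one chance per cat she should choose the better average. The swab is also said to be easier to handle.

She can keep the swabs dry at −20 °C and extract them into 50 µL with the Maxwell 16 Buccal Swab LEV kit. If she prefers another extraction, she should first sample 8 to 10 healthy cats with both devices, randomising eyes and matching strokes and contact time, then compare albumin qPCR cycle thresholds within each cat.

I recommend approving the plan with the flocked swab and that extraction kit written in.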